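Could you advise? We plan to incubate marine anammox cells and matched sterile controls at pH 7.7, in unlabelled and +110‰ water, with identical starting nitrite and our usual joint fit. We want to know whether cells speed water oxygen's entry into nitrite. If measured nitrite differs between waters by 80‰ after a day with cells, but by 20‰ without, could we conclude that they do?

Your fit does impose a form on fast exchange, and estimates can absorb the shortcomings of an imposed form. A slipping polymer film, modelled as stuck, yields a falsely low viscosity in that way. Your fitted isotope effects may likewise vary with the label, probably through missed exchange.

But that can only mislead a conclusion that depends on those estimates. Yours rests on measured differences. True fractionation is the same in both waters, so it cannot create such a gap, and no fitting error can alter it. Yes, you could conclude that cells accelerate the entry of water oxygen. Keep your two waters and proceed.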